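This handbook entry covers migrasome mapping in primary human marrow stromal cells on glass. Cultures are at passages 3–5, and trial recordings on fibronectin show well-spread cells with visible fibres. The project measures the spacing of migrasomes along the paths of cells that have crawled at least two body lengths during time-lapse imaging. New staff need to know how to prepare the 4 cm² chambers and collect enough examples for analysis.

Use fibronectin as usual. The choice needs rethinking when the goal is the greatest total per cell, because stromal cells also produce migrasomes by edge retraction without travelling, and poly-L-lysine may then yield more. This project measures only the paths of crawling cells, so stationary producers would contribute nothing.

1. Apply 0.5 mL of fibronectin at 40 µg/mL to each chamber. This supplies 5 µg/cm² of a matrix that supports migration.
2. Seed at low density in low-glucose DMEM with 10% fetal calf serum, so that paths seldom cross.
3. Record the cells and save the stage positions, so that each trail can be matched to its movement history.
4. Add paraformaldehyde at roughly 24 hours, since migrasomes increasingly detach in older cultures.
5. Reveal the trails with fluorescent wheat germ agglutinin. Check several with TSPAN4, because the lectin also binds other membranes.
6. Measure distances between attached migrasomes along each qualifying path. List detached ones separately, as they may have shifted.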